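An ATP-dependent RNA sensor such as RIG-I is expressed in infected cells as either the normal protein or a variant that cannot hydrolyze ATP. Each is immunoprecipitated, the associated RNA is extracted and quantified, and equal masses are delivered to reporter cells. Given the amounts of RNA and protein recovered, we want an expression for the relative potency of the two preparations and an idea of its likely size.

Begin with how the protein is shared inside the cell. In a simple steady-state model, let F be free sensor. The amount on viral RNA is vF and the amount on host RNA is hF, where each weight is the concentration of available sites multiplied by the binding rate constant and the residence time. Total sensor is F(1 + v + h), so

fraction on viral RNA = v/(1 + v + h).

Host sites are plentiful, but hydrolysis keeps RIG-I's visits to them short, while triphosphate ends retain it on viral RNA. Removing hydrolysis makes h large. The viral fraction can then collapse even though binding to pure viral RNA remains good.

Now define Y as RNA mass per recovered protein and A as activity per RNA mass, each as a mutant-to-wild-type ratio. RNA mass cancels in their product:

A × Y = relative stimulatory cargo per protein.

Predicting A = 1/3 from a tripled yield sets this product to one, which ignores h in the denominator. For hydrolysis-deficient RIG-I, expect a much smaller product and essentially non-stimulatory RNA.

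Obtain the terms as follows.

1. Establish background using irrelevant-protein and RNA-binding-mutant pulldowns from infected cells.
2. Include an ATP-binding mutant separately. RIG-I K270I should retain stimulatory cargo.
3. Determine Y, and look for a raised 28S:18S ratio over input as a sign of host occupancy.
4. Transfect about 250 ng per well in a 24-well plate, beside diluted wild-type standards. Subtract background and divide the equivalent standard mass by the delivered mass to get A.
5. Multiply by Y, giving an upper bound when activity is undetectable.
6. Measure viral RNA in inputs and pulldowns, and assay a mixture, because weaker infection or reporter inhibition could also lower the product.

This model is a likely explanation that lacks direct proof. Other sensors and endogenous expression require their own tests.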